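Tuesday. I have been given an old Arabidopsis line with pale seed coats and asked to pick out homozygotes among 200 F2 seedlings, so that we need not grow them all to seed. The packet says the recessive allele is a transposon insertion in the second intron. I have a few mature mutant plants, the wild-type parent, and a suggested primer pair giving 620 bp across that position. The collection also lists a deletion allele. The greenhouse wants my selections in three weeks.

Pale seeds tell me that the gene is probably impaired, but they cannot tell me that the packet has the lesion right. I remember that dark ebony e^1 flies can give a normal-sized product across their annotated insertion, which makes the e^11 deletion the better genotyping target. Laboratories have had mixed results with that, and it proves nothing about my plants, so I need my own check.

Before touching the seedlings, I will amplify leaf DNA from the mature mutants alongside wild type. If the mutants give 620 bp, the assay is unusable. Adding a transposon primer would leave that band in place, and I would never identify a homozygote.

In that event I will sequence both parents for a tightly linked polymorphism to sort this F2. For future crosses I will request the deletion allele, confirm its breakpoints and design primers outside them.

If the band disappears and a sequenced junction confirms the insertion, I can use three primers. Either way, known heterozygotes must show both alleles, and the F2 should approach 1:2:1.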